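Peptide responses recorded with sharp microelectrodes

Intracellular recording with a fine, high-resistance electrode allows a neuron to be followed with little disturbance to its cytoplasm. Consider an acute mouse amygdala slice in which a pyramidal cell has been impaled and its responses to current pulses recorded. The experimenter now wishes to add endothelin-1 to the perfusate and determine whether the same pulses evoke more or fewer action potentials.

The slice's blood vessels set the usable dose. Concentrations of 1 nM and above constrict them, and any resulting movement can spoil an impalement. Lost spikes then prove nothing about neuronal receptors, even if an antagonist prevents the loss, because antagonists also protect vessels. Try 50, 100 and 200 pM in separate slices while watching a large vessel nearby. Use the highest dose that leaves both vessel and impalement steady for 30 minutes. Expect partly reduced firing near 200 pM, a provisional value that each preparation must confirm.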